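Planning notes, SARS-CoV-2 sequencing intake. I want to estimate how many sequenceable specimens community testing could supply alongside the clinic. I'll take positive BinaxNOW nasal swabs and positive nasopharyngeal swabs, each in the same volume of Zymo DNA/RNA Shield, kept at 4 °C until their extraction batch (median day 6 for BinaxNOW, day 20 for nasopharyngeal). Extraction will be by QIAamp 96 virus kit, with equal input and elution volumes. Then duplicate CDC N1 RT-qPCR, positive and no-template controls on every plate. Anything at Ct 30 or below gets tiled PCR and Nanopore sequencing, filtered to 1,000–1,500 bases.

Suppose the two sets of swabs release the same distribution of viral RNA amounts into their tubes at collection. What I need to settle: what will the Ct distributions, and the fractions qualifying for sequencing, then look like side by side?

With the starting RNA amounts equal and the volumes matched, I need something that acts differently on the two sets between collection and PCR. The obvious candidate is storage, since the nasopharyngeal swabs wait about two weeks longer and any decay won't cancel. Shifting them by one cycle would take the loss of half their N1 template in those extra 14 days. But Shield inactivates nucleases and is designed to preserve RNA for about a month at room temperature, and longer in the cold. N1 is also only about 70 bases long, so occasional breaks will rarely hit it. I'd expect a small fraction of a cycle at most.

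The BinaxNOW swabs also bring residual test reagent, which the clinic swabs lack. Could that change recovery or inhibit the reaction? A swab carries roughly tens of microlitres, which is diluted in Shield and lysis buffer and then washed off the silica, so a twofold effect seems unlikely. Any RNA left behind in the card or degraded during the antigen test is already covered by my assumption of equal release into the tubes.

Then I wonder whether equal Ct values could hide unequal integrity, because amplicons of around 1,200 bases are much more vulnerable to breaks than N1. That would affect genome coverage rather than qualification, and under these storage conditions I have little reason to expect much of it.

So I expect the Ct distributions to overlap closely, with similar medians and spreads, and about the same fraction of each set at Ct 30 or below. For planning, I can multiply the number of positive community swabs I expect to receive by the clinic's qualifying fraction, as long as the premise of equal starting RNA holds.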